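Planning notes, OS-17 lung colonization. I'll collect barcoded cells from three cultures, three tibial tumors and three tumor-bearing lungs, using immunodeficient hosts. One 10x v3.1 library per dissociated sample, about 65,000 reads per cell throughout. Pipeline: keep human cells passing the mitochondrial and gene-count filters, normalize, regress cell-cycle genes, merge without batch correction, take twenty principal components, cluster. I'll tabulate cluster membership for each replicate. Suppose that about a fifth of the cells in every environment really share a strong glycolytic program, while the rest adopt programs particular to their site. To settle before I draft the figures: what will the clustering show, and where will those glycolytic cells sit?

Clustering follows the largest coordinated differences in expression. A strong glycolytic program plausibly shifts dozens to hundreds of genes severalfold. At roughly 3,000 retained cells per library, about 5,400 of 27,000 cells would carry it, ample to define a leading component. Three site programs and one shared program need only a handful of the twenty components, and 65,000 reads per cell readily detects abundant glycolytic transcripts.

Uncorrected library differences could split this population. To do so, they would have to rival its biological signal. With identical chemistry, similar depth and one cell line, technical shifts are typically tens of percent for most genes, against severalfold changes for the program. They may offset replicates within a cluster but are unlikely to dictate the main groups. The replicate table would expose a cluster confined to one library.

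Dissociation stress is more systematic, because tissues need harsher handling than cultures. It could add a FOS, JUN and heat-shock subgroup, but these genes are largely distinct from the glycolytic set and should not erase it. Residual site expression could likewise produce neighbouring glycolytic subclusters at high resolution, though the stated site programs belong to the other cells.

The likeliest result is that about four fifths of cells fall into predominantly culture, tibia or lung clusters, each supported by its three replicates. The glycolytic cells should sit together in a shared cluster drawing on all nine samples and holding roughly a fifth of each. The figures can be drafted around that pattern without adding batch correction.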